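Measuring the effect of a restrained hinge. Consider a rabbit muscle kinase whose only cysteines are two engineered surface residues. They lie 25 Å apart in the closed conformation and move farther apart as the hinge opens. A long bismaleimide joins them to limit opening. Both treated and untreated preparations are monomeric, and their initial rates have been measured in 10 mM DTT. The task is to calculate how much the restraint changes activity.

The untreated mutant is a suitable baseline provided that it remains free to move. This can fail when engineered cysteines sit about 4 Å apart, because they may form a spontaneous disulfide that traps the conformation and apparently withstands routine DTT. Such a pair calls for a reductant titration alongside chemically crosslinked protein.

Here the residues are 25 Å apart at their closest, far beyond the reach of a disulfide. There are no other cysteines to pair with, and the monomeric state excludes links between molecules. Ordinary reducing conditions are therefore sufficient, and the usual comparison applies.

Normalize each initial rate to enzyme concentration, then divide the crosslinked value by the untreated value. A ratio above one indicates activation, and a ratio below one indicates inhibition. Use matched substrate concentrations, temperature and buffer, and estimate uncertainty from independent preparations. As in any crosslinking experiment, confirm that the reaction went essentially to completion, and compare untreated mutant with wild type to see whether the substitutions themselves matter. The existing 10 mM DTT buffer can stay.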